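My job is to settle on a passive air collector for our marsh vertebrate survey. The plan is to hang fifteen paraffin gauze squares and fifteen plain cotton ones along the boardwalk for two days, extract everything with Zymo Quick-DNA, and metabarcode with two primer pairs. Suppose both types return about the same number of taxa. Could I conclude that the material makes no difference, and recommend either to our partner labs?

Two materials are being judged through a single recovery method. What comes out of such a test reflects both how much each material gathers and how much of that the method can deliver in usable form. If recovery is the bottleneck, unlike collectors can finish level, and a different method may pull them apart.

In my case everything passes through the Zymo kit, and a near tie is just what to expect from it. I could say that the gauzes perform similarly with that kit, but no more. Calling them interchangeable might commit our partners to finding about half the taxa they could.

I couldn't have deduced which kit separates them, but it happens to be DNeasy Blood & Tissue. Dry cotton extracted that way gives around double the taxa of paraffin at its best. The grease possibly interferes with extraction or PCR. Support for the figure is narrow, and area and mounting may account for part of it, so I should match both.

I'll cut both gauzes to 7.5 cm square, use identical steel rings, and increase the numbers so that more than twelve of each can be randomly assigned to each kit. Adhesive plate seals aren't worth a third arm, given their persistent non-specific bands. I'll score wild taxa per collector and accumulation curves, with domestic animals kept separate. Meanwhile, my recommendation will name collector and kit together: dry sterile cotton with DNeasy, lysed whole for an hour without bead beating.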